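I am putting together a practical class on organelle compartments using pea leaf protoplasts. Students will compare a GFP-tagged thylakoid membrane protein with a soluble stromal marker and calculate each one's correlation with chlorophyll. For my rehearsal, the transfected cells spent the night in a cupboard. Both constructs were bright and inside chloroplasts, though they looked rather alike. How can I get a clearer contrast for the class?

Try moving the incubation under the peas' growth lamps. Without light, an imported membrane protein can linger in the stroma, and no microscope adjustment will then distinguish it from your marker. Shift the seedlings' 12-hour day to cover the night before class. Rehearse with lit and cupboard plates of each construct, all at 22 °C for 12 hours, since this effect may not extend beyond the Arabidopsis protein known to show it. If only the membrane fusion joins chlorophyll in light, keep both treatments to teach import and thylakoid delivery separately.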